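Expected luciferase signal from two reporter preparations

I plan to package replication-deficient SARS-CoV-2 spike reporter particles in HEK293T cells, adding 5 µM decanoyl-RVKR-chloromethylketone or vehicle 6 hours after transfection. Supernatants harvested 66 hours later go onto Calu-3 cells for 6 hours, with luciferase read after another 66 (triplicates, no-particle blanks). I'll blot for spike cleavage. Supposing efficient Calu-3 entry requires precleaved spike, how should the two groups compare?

I start with where the inhibitor acts. Furin cuts spike at the S1/S2 boundary as it passes through the producer cell's secretory pathway. Decanoyl-RVKR-chloromethylketone enters cells and inactivates furin irreversibly, and adding it at 6 hours puts it there before most spike is made. The particles should therefore carry more uncleaved spike.

I do wonder whether one dose lasts long enough, since chloromethylketones decay in medium and cells make new furin. Some cleaved spike may appear late in the 66 hours. To erase the difference, though, recovery would have to be early and nearly complete. The harvest pools particles made throughout the period, so I think a partial block is more likely than none, and the blot will show its extent.

Could the signal fall for an unrelated reason? Poor producer-cell health would reduce particle yield, but 5 µM is a modest dose, and a severalfold loss seems unlikely. Probing the particle blot for the core protein as well as spike would reveal it. Carryover also seems minor. The compound will have spent nearly three days in warm medium, and Calu-3 entry relies mainly on TMPRSS2 for the second cleavage, which this inhibitor is not aimed at. Luciferase is then read 66 hours after the inoculum comes off, leaving little scope for a direct effect on the reporter.

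I expect the inhibitor-treated preparation to give clearly lower luciferase than the vehicle preparation, though probably still above the no-particle blanks because some spike will be cleaved. Its blot should show more full-length spike, near 180 kDa, and less of the cleaved S2 fragment, near 90 to 100 kDa. With comparable particle yields, I would read that as reduced entry caused by reduced precleavage.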